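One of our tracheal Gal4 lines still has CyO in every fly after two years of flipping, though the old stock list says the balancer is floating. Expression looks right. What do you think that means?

Most likely the Gal4 chromosome is homozygous lethal, so only Gal4/CyO flies survive. A floating balancer usually becomes rarer over two years if the homozygotes are healthy. Since expression looks right, the driver should be fine to use.

Assuming the insertion is on the second chromosome, these are the explanations I'd consider, likeliest first:

- The chromosome picked up a recessive lethal, which a balancer shelters from selection. Outcrossing can remove it.
- The list was wrong and the insertion was always lethal, which is plausible for an enhancer trap in an essential gene. Check FlyBase or the donor's records, and keep it balanced if so.
- Homozygotes survive but are weak or slow, and get missed in crowded, quickly flipped vials. Less crowding should reveal them.

To check, put about five pairs in fresh vials at 25°C, transfer them every two or three days, and score at least 100 offspring, including the last to emerge. A third should have straight wings if homozygotes are fully viable. A few suggests reduced viability, and none means they are effectively lethal. If you get some, test whether they breed together before dropping the balancer.

At the same time, cross stock males to virgins homozygous for UAS-GFP. All the straight-winged offspring should carry the driver and none of the Curly ones should. If Curly offspring also glow, the driver is probably on another chromosome, and CyO is balancing something else.

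For routine work, I'd keep the stock as it is and select against CyO, remembering that only half the progeny inherit Gal4. Curly can't be scored in embryos or larvae, so rebalancing over CyO marked with Dfd-YFP is well worth it for tracheal experiments.

If you need homozygotes, outcross to w1118 for about five generations through females, since males don't recombine. Then establish several independent lines and recheck expression. Ordering a fresh copy is easier if a viable one exists.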